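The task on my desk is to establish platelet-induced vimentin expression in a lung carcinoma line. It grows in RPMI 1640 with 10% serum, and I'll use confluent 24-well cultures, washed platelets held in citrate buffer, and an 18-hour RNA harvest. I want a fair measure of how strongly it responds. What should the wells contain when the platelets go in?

I want the tumor cells to provide the trigger, yet the bath gets to act first. Wherever a bath can prompt a limited discharge ahead of time, the later response may understate what the target can do.

In DMEM, calcium can dampen platelet-induced expression, probably by allowing activation before contact. RPMI has only about 0.4 mM against DMEM's 1.8 mM, with serum adding some. So I can only suspect the same loss here, but overlooking it could make me label this line a poor responder.

The remedy to test is EGTA, added just ahead of the platelets and roughly equimolar with calcium. On limited evidence, 2 mM improves vimentin induction in DMEM and more than 3 mM nearly eliminates it. Copying 2 mM into RPMI would be a large excess. I'll establish the calcium content of my complete medium and try zero, half, three-quarters, one and one-and-a-quarter times that concentration. Each dose gets buffer, platelets at 2 × 10⁷/mL, or TGF-β at 20 ng/mL. I'll use EGTA only if it raises platelet induction with attachment and both controls unaffected.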